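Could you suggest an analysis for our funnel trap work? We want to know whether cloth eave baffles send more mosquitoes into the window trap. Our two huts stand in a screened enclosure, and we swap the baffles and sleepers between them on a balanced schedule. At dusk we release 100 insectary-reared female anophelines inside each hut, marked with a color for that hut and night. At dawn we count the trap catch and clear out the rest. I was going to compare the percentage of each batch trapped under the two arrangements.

Your planned comparison is the right one. Trap percentages can mislead when wild mosquitoes must find their own way indoors. Baffles may then keep some out, lowering the room count and raising the trap's share without adding to its catch. You place a known number inside, so entry plays no part, and a larger percentage of the batch means more mosquitoes trapped.

1. For each hut-night, divide the number trapped with the correct color by the 100 released.
2. Fit a binomial model with eave arrangement as the predictor, allowing for hut, sleeper, night and extra variation between batches.
3. Report both percentages and their difference with a confidence interval, along with the numbers left in the room or not recovered.

If the baffled percentage is clearly higher, conclude that baffles increased capture, with redirection from the eaves a reasonable explanation. Findings on baffles vary among laboratories, so check trap and room counts in field huts before extending the conclusion to wild mosquitoes.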